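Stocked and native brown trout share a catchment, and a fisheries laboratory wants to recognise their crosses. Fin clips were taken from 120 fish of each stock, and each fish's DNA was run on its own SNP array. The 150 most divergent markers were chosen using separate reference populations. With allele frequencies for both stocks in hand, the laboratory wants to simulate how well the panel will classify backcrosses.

Most people would simulate straight from the observed frequencies, and here that is right. Each fish contributes 0, 1 or 2 allele copies, so n fish give p = copies/(2n). One heterozygote among 120 therefore registers as 1/240.

Had the DNA been pooled, signal intensities would instead give p + e. That error would add roughly Var(e) divided by between-population heterozygosity to Fst, and rare alleles might read as absent, exaggerating power. These fish were typed separately, so the pooling term vanishes. Draw parental genotypes from the unadjusted frequencies, cross them and score the assignments.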